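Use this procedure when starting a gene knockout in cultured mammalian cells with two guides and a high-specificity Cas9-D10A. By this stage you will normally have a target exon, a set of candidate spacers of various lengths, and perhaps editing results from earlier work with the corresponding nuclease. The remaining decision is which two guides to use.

1. Retain candidates regardless of nuclease results or spacer length. Weak cutters, including lengthened or shortened guides, sometimes excel in nickase pairs.
2. Assign each several opposite-strand, PAM-out partners within about 100 bp where possible, because performance depends on the combination.
3. Screen these pairs with the intended nickase in independent triplicates. Single nicks yield too little knockout to rank guides.
4. Divide background-subtracted knockout by the transfected fraction to correct for delivery.
5. Confirm the best pairs, and reject a guide only when all its pairings clearly lag, since nuclease data cannot show which guides will be rescued.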